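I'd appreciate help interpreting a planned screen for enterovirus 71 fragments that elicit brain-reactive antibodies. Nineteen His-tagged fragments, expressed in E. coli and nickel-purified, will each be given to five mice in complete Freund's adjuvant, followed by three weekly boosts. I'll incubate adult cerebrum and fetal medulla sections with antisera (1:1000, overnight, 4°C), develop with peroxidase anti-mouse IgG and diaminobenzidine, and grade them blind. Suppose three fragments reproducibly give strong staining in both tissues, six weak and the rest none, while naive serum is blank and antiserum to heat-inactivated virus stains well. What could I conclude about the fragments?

I'll start at the nickel column, where each fragment leaves with its His tag and some E. coli protein, before joining mycobacterial adjuvant. Antibodies to any of these might bind brain, but the ten negative groups received essentially the same extras. A contaminant would have to be concentrated in particular preparations, which is possible with bacterial chaperones but is the less likely explanation.

Next, each mouse makes its own amount of antibody, and I dilute everything equally. Could abundance alone produce staining? At 1:1000, I would expect only a few micrograms of IgG per millilitre, and general stickiness should also appear in the other hyperimmunised groups. Their blank sections argue against that. Still, a roughly tenfold titre difference is plausible and could turn strong into weak, or weak into blank, so I wouldn't read the grades as affinities.

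I would conclude that three fragments elicit IgG that clearly binds both brain tissues, and six do so weakly under these conditions. The three are my leading candidates for cross-reactive epitopes, while the negatives remain unexcluded until ELISA shows that they raised antibody. I'd confirm specificity by preabsorbing each positive serum with its own fragment, using an unrelated His-tagged preparation for comparison. Staining alone would not identify the brain target or show that these antibodies cause disease.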